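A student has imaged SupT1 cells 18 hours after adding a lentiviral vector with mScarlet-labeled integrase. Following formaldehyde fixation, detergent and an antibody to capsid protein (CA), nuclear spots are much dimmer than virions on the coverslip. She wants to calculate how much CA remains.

The natural move is to divide nuclear brightness by virion brightness and call that the fraction retained. But brightness is proportional to n × c × a, where n is particles per spot, c is CA per particle and a is antibody accessibility. Expressing c and a relative to a virion gives

ratio = n × c × a.

Bound CPSF6 lowers a in the nucleus, which looks exactly like lowering c. We must therefore restore access. PF74 or methanol does so in HeLa-derived cells, but SupT1 and primary CD4+ T cells require both. Give 15 µM PF74 for 2 hours at 37°C, fix in 4% formaldehyde for 15 minutes, wash, and extract with ice-cold methanol for 10 minutes before staining. For each cell type, macrophages too, compare neither, either and both.

Even then, n remains unknown, so the ratio cannot give CA per capsid.

The argument also assumes that spots survive treatment. That is disputed, so count them against a DMSO control. Because PF74 can open capsids, expose DNA and shift complexes from speckles, use the briefest effective pulse and study those properties without it.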